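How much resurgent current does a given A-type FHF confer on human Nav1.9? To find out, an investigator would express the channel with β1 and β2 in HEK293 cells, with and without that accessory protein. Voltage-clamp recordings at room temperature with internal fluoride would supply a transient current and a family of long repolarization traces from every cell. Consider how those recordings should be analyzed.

Measure the early hump, and give the slow current a separate number.

**1. How are the two numbers obtained?**

Compare normalized traces to locate the hump that appears only with the FHF. Find the greatest inward current between 4 ms after repolarization and a point before slow current emerges, then divide by the transient peak at −30 mV. Starting there avoids the tail and works in practice, although it can miss the crest. Read the slow current after 990 ms.

**2. What is wrong with taking one maximum after the tail?**

Nav1.9 generates the slow current with or without FHFs, so that maximum can indicate resurgence where there is none. Channels reopening where activation and availability overlap are its likely source, but a different, persistent mode of gating has not been excluded.

**3. What should be subtracted from the hump?**

Only background that is already present at that moment should be removed. Leak qualifies, whereas the slow current develops afterward, and removing it would underestimate resurgence. Subtract linear leak or a constant offset estimated where channels are closed, and leave the slow current out of the correction.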